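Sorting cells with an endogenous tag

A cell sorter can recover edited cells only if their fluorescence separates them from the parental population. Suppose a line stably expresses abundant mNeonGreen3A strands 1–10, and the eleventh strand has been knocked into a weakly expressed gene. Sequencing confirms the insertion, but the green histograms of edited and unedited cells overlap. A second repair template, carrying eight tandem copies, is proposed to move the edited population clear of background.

Copy number alone is unlikely to deliver the expected separation. The native mNeonGreen3A strand works well singly but gains little from repetition, whichever instrument collects the light. Modeling suggests, without proving, that neighboring copies bind one another and become unavailable. At eight copies, a good redesign can be several times brighter than the native array.

The repeat should therefore be settled before the template is made. Keep residues 1–13 of each strand, dropping the dispensable aspartate and two methionines. Build alternatives that end in one or two added aspartates, with or without a phenylalanine-to-tyrosine change at position 12, and preserve the glycine-serine spacers.

Test complete arrays, including the native one, as transient H2B fusions, since single copies can hide the fault. Put a reference fluorophore on their transcript and supply a marked large-fragment plasmid in fourfold excess, holding total DNA constant. Gate on that marker and take the median green-to-reference ratio, B. Calculate B(8)/B(1), and also compare B with intact protein, because a poor single tag exaggerates gain.

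Finally, verify the emission spectrum and examine bright cells under a microscope, as total fluorescence will not reveal aggregates.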